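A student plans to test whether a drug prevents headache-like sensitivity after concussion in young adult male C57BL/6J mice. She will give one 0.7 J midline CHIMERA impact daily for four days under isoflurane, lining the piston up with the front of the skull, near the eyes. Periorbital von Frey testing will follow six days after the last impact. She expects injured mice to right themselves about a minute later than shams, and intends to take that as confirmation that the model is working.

**1. Would delayed righting confirm her model?**

No. Impacts over bregma and about 5 mm farther forward delay righting similarly, but only the bregma impacts clearly lower day-six thresholds, by roughly 0.8 g.

**2. What does her plan risk?**

Untreated injured mice would probably test near sham despite the correct energy and impact count, leaving little allodynia for the drug to prevent.

**3. What should she change?**

She should center impacts over bregma using external landmarks, ink the piston to verify contact, and establish allodynia by comparing thresholds with sham, blind to group.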